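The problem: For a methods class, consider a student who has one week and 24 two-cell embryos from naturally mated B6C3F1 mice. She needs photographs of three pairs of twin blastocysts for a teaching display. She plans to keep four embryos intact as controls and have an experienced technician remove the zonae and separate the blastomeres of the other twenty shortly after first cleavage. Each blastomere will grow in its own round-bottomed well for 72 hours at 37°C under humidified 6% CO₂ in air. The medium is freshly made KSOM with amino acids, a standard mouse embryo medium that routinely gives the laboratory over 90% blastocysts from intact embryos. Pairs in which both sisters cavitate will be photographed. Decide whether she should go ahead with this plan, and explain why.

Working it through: That 90% figure comes from whole embryos inside their zonae, so let's see what might stop it carrying over to naked halves.

My first thought is the two-cell block, since these embryos are being handled early, around the time their own genome takes over. But I know that to be mainly a problem of susceptible strains in older media. Eggs from B6C3F1 mothers generally develop well in culture, and KSOM was designed to get embryos through that stage.

Could half an embryo be too small to cavitate? In the mouse, a single two-cell blastomere commonly makes a small blastocyst, and it does so on roughly the original schedule, without waiting to restore its cell number. Some twins have too few epiblast cells to make a pup, which would matter for transfer. She only needs a visible cavity. Seventy-two hours from the early two-cell stage brings her to about four days after fertilisation, which suits that endpoint and fits within her week.

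Without a zona, cells can drift apart and neighbouring embryos can fuse. However, round bottoms keep the descendants together, and separate wells prevent fusion. Growing alone in atmospheric oxygen may cost some cells and some blastocysts, and the separation may damage a few blastomeres despite the technician's experience. Those are risks to yield, so the question is how much she can afford to lose.

She needs both sisters to succeed in only three of twenty pairs. If each half had an 80% chance, independently, she would expect about thirteen pairs. At a disappointing 60%, she would expect about seven and would get at least three roughly 99 times in 100. Sisters probably tend to share their fate, which would raise the number of complete pairs at the same survival rate. A failure of the whole culture remains possible, but the medium is fresh and proven, and the intact controls would help identify it.

I am confident that she has ample margin for her display, and she should go ahead exactly as planned.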